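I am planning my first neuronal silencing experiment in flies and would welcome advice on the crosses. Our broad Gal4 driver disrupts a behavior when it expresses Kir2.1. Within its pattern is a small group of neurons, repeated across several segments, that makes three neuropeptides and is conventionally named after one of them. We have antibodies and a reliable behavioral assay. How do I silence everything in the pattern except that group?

Choose a Gal80 line by how completely it blocks your driver in that group. The line bearing the group's name may supply too little Gal80, and one built from either of the other peptide genes may do better.

1. Map all three peptides in each segment, and decide which cells matter most for the behavior.
2. Gather the available Gal80 lines for all three, favoring any known to suppress your own driver.
3. Note which cells each promoter would miss, and which intended targets it would also protect. If you combine two lines to fill a gap, validate the pair.
4. Give most of your effort to testing each candidate with your driver and UAS-mCD8-GFP. Stain every relevant segment at the age you will assay. The group should contain peptide but no GFP, and the remaining pattern should stay labeled.
5. Run the Kir2.1 assay with each candidate, with no Gal80, and with parental controls.

Interpret behavior together with the staining, since partly protected neurons may still function. If function is all you require, partial suppression may suffice.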